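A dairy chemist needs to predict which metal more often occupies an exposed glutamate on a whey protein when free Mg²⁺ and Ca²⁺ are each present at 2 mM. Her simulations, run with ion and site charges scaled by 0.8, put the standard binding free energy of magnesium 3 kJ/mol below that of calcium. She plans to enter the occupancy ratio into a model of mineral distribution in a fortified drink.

**1. What ratio do her numbers imply?**

At equal free concentrations, Mg/Ca occupancy equals exp[(ΔG°Ca − ΔG°Mg)/RT], or roughly three.

**2. Why should she distrust it?**

Scaling by 0.8 describes magnesium acceptably but can underbind calcium enough to explain the entire gap. The occupancies could be nearly equal.

**3. How should she obtain a better ratio?**

She should calibrate each ion against experimental acetate binding, starting from 0.80 for magnesium and 0.85 for calcium, with partners scaled likewise. She should then rerun the protein and recalculate, crediting the site only with selectivity clearly beyond acetate's.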